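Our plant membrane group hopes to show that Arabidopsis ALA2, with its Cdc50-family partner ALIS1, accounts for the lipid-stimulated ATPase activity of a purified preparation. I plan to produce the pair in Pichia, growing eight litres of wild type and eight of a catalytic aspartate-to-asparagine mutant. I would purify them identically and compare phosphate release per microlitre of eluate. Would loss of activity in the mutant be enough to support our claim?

Phosphate release per microlitre depends on the amount of flippase in that microlitre, its turnover rate and any other ATPases that accompany it. Your argument needs the mutation to change turnover while leaving the preparation otherwise comparable. As written, the plan does not establish that.

In Drs2p–Cdc50p overexpressed in Saccharomyces, the aspartate mutant D560N yields very little of either subunit. The cause is unknown, and the inactive E342Q mutant purifies at wild-type levels. Your flippase and host may behave differently, so treat low yield as a risk to test before growing sixteen litres.

1. Alongside the aspartate mutant, make a glutamate-to-glutamine substitution in ALA2's DGET dephosphorylation motif.

2. Choose two or three sequence-verified clones of each, all co-expressing ALIS1. Grow and induce small cultures together with wild type.

3. Blot equal amounts of membrane protein for ALA2 and ALIS1. You need to see both, because the control must preserve the whole complex.

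4. Let the pattern decide the candidate. Normal levels in the aspartate mutant mean that you can keep your original choice. Low levels in all its clones, with normal levels in the glutamate mutant, favour the glutamate mutant. Disagreement among clones points to a clone or culture problem. If both mutants are equally poor, swapping them gains nothing, and you will have to obtain enough material to match protein amounts.

5. Purify the candidate and wild type on a pilot scale, and measure the recovery of each subunit.

6. Assay matched amounts of complex with and without the stimulating lipid, and compare the lipid-dependent increases.

An increase in wild type that is absent from an equal amount of mutant complex will support your claim. Commit the eight-litre control culture to a mutant that retains both subunits and lacks that increase in the pilot.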